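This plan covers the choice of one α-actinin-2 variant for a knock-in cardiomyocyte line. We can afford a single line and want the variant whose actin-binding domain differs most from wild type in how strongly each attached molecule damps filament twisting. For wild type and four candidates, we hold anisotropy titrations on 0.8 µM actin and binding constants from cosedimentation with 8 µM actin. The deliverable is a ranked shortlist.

Ranking will wait until all five proteins have been cosedimented with 0.8 µM actin, matching the anisotropy label, stabilizer, buffer, temperature and titration range. Tenfold larger volumes will keep pellets measurable. Candidates will then be ranked by damping relative to wild type at equal measured occupancy.

Constants obtained at 8 µM may mispredict dilute binding for some variants only, even with depletion accounted for. A variant that merely binds less than calculated would look mechanically defective and could waste our only line. How often this happens is unknown, so we will compare predicted and measured binding for each.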